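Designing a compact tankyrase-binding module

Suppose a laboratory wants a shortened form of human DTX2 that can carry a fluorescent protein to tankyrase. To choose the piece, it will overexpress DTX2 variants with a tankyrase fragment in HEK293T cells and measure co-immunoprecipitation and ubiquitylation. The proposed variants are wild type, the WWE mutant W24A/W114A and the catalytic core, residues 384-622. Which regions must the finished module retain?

Mutating a domain and removing it can give opposite answers. In this system, W24A/W114A binds tankyrase less well than wild type and does not induce its modification, while the core does not bind. Nevertheless, DTX2 lacking both WWE domains binds and monoubiquitylates the fragment. The proposed panel would therefore make dispensable sequence look obligatory.

Add a construct comprising residues 176-622. This removes the WWE domains but preserves the proline-rich stretch of about 200 residues, whose absence probably explains the core's failure. Express it beside wild type, point mutant and empty vector at two or three doses. Compare binding above the empty-vector background at equal amounts of soluble DTX2, and score modification separately by pulling down tagged ubiquitin and blotting for tankyrase.

Activity at equal amounts establishes that the remainder is sufficient under these conditions. It does not exclude a WWE contribution in the whole protein, and the isolated WWE domains bind tankyrase themselves. For the module, take residues 176-622 as the starting candidate and repeat the binding test with the fluorescent protein attached.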